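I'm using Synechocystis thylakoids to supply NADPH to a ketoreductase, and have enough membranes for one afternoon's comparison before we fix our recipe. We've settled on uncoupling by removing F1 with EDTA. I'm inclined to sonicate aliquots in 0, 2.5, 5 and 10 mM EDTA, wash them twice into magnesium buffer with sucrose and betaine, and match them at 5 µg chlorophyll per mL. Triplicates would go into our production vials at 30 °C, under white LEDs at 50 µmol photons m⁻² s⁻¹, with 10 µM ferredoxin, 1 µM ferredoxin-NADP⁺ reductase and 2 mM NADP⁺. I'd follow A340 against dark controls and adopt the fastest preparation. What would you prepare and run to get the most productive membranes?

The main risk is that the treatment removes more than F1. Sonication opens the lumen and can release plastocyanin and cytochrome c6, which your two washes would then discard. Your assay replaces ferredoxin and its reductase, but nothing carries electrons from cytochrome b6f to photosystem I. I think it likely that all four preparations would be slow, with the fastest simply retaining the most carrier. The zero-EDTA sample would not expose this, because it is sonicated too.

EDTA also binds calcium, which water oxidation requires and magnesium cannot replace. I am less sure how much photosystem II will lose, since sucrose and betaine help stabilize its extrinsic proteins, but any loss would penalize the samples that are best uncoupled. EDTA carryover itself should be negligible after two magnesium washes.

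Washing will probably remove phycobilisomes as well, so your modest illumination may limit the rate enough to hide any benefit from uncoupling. It is worth asking, then, whether equal chlorophyll will mean equal light capture in all four samples. It need not, since phycobilisomes carry no chlorophyll. How they respond to EDTA is something only experiment can reveal, and the evidence so far is limited: they come off along with F1, so rates tend to level off early, and supplying them again recovers the hidden gain. You can check this by assaying your 10 mM sample with and without added antennae.

The main thing to prepare in advance is therefore purified phycobilisomes, kept intact in 0.8 M potassium phosphate at pH 7.0. On the afternoon, strip and wash the membranes, then give every preparation, including the zero-EDTA control, 20 minutes with antennae in darkness at room temperature. Use about 18 µg phycocyanin and 9 µg allophycocyanin per 5 µg chlorophyll in 1 mL. Pellet, resuspend in phosphate-free assay buffer supplemented with calcium and cytochrome c6, and run the triplicates. Choose the EDTA dose from these restored rates, and keep reconstitution in the recipe.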